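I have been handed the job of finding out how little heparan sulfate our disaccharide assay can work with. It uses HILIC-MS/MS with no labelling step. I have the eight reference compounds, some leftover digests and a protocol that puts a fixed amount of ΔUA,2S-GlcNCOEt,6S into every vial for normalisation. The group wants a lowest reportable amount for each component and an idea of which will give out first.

My instinct is to blame the trisulfated compound in advance, since it sheds sulfate and forms adducts. But one ingredient never gets diluted. At the bottom of the series the internal standard will outweigh the analytes, and even slight background from it could swamp its nearest relative, ΔUA,2S-GlcNAc,6S. I could mistake that persistent peak for excellent sensitivity.

So my first injections should be solvent and several vials of internal standard alone, with every transition extracted. I will vary the spike to see whether any peak follows it. If one does, and matches authentic analyte in retention and fragment ratios, an impurity is plausible and I will try less spike or another lot. If it tracks the standard's retention, I will revisit isolation, fragments or gradient.

With the spike fixed, I can fit analyte-to-standard area ratios against amount, covering 0.025 to 0.25 pmol closely. The ratio's standard deviation in spiked blanks, s, gives 3.3s/slope for detection and 10s/slope for quantification. Replicate low standards must bear those estimates out. If the blanks are clean, I can return to fragility and ionisation.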